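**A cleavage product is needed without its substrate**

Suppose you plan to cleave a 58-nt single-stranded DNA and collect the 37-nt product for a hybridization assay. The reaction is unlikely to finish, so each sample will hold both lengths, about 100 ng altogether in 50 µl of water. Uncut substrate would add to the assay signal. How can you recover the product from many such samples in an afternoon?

**Cause.** Ordinary SPRI cleanup cannot resolve strands below 100 nt, and a large dose of isopropanol captures both of these. Denaturing PAGE works but is slow. Intermediate isopropanol concentrations, however, are selective. On SPRIselect beads at 7.5% PEG, half recovery takes about 39% for the substrate and 48% for the product.

**Remedy.** Bind the substrate first, then collect the product from the liquid.

1. Choose the first concentration, which largely decides the outcome. Starting at 44% ultimately gives about a third of the product, almost pure. Starting at 38% gives nearly all of it, along with a third of the substrate. Since substrate interferes here, favor 44%.
2. Try each strand alone at 41%, 44% and 47%, comparing eluate with input by fluorometry. Use your own beads and buffer, as these recoveries may not transfer exactly. Go higher if substrate escapes capture and lower if too much product binds.
3. For 44%, mix the 50 µl sample with 101 µl of bead suspension containing 20% PEG and 119 µl of pure isopropanol. The corresponding volumes are 87 and 95 µl for 41%, or 121 and 152 µl for 47%.
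4. Let the DNA bind, place the tube on a magnet and **save the supernatant**, which holds the product you will recover.
5. Add fresh beads and bring the isopropanol to 54.5%. After a 44% step, another 133 µl of suspension and 222 µl of isopropanol achieve this while keeping PEG at 7.5%.
6. Collect these beads, wash them and elute in water.
7. Compare input and eluate on an electrophoresis trace. The 37-nt peak should remain while the 58-nt peak shrinks.

**Decision.** Reserve PAGE for an assay that demands near-complete separation. If a third of the product is enough and the remaining substrate is tolerable, process the batch with the two bead steps.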